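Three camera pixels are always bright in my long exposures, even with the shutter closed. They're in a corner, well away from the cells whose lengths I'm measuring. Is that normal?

Yes, that's normal. They are hot pixels, which accumulate dark current faster than their neighbours and so stand out in long exposures. Nearly every camera has a few, and three in a corner won't affect your length measurements, so carry on.

If they throw off automatic contrast, set the display range by hand or crop that corner. To remove them from an image, subtract a dark frame taken at the same exposure, gain and temperature.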